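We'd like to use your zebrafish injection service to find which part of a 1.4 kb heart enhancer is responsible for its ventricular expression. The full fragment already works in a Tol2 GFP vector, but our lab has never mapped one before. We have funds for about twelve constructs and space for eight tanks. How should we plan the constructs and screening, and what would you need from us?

I'd use two rounds, with seven constructs first and five held back. Start with three overlapping fragments of about 600 bp and three deletions, each removing a different third, to test what is sufficient and what is necessary. Make the seventh a promoter-only control, and inject your full fragment alongside. Keep the backbone and minimal promoter identical, and avoid cutting through conserved blocks or cardiac ATAC peaks.

Screen injected embryos at 48 to 72 hours, which needs no tanks. Expression is mosaic, so aim for 50 to 100 healthy embryos per construct over two injection days, scoring ventricle, atrium and other tissues separately. A red marker outside the heart helps identify well-injected embryos.

Spend the remaining five on trimming the best fragment and mutating candidate motifs, such as GATA, NKX2.5, MEF2 or T-box sites. Make the mutations in the shortest fragment that keeps the original pattern, since weaker or broader expression can mean you've trimmed off flanks that the intact enhancer needs. If no fragment works alone, trim the smallest active deletion construct instead. Then allow two tanks each for founders carrying the full enhancer, minimal fragment and key mutant, leaving two for offspring. Compare F1 embryos from at least two founders each, since insertion site affects expression.

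Please send the plasmid map and sequence, genomic coordinates, staged expression images, preferred strain and animal approval details. For each construct, plan on about 5 µg of sequence-verified, endotoxin-free DNA at 100 ng/µL or more. It must be RNase-free to protect the transposase mRNA.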